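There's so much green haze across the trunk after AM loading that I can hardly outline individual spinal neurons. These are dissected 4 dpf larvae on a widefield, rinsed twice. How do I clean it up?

Most of that haze is probably dye taken up by muscle, which a widefield collects from above and below the cord. Rinsing won't remove it, so expose only a few segments and leave the skin on elsewhere as a barrier. For motor neurons, remove only the skin and bathe the intact muscle in dye for a full hour. They load fairly selectively, probably through their axons, whereas exposing the cord risks labeling their neighbors too. If you need interneurons, gently clear the muscle over two or three segments before loading, then apply dye locally with a broken-tip pipette against the exposed cord.

Leftover extracellular dye may contribute too, since two rinses is light. Perfuse with fresh Ringer's for 20 to 30 minutes, or make five or six exchanges over that time.

To tell which you have, focus through the trunk. Long fibers and chevrons mean muscle, while a smooth glow that falls with washing means free dye. Bright specks suggest precipitate, so make a fresh solution with dry DMSO and Pluronic, and filter it. If a directly loaded cord glows uniformly, halve the concentration or loading time. An undyed larva at the same settings will show how much is autofluorescence.

At the microscope, close the field diaphragm to just the cord, which often improves contrast immediately. Subtract nearby background, and outline cells on an averaged image or a response-minus-baseline image.

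If cells still merge, move to a spinning disk or label more sparsely, for example by backfilling with a dextran calcium indicator the day before.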